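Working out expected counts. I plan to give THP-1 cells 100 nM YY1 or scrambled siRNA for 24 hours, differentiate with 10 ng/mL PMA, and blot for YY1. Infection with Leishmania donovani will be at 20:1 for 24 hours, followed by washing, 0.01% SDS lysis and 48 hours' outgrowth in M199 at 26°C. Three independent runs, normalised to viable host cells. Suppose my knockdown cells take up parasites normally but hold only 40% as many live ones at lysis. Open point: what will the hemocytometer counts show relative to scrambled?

Dilute SDS releases amastigotes from the host cells while leaving them largely viable. In M199 at 26°C, the live ones convert to promastigotes and begin dividing. Both groups get the same lysis, medium and time, and the siRNA targets host YY1, so conversion and growth should be similar. Outgrowth will multiply both starting numbers by about the same factor, and 48 hours, including the conversion lag, is unlikely to bring a modest inoculum to a plateau. Normalising to viable host cells accounts for any difference in cell loss.

Might the effect be peculiar to PMA-treated THP-1 cells? That would matter when extending the finding to primary macrophages, but both arms here use the same differentiated line, and the count simply reports how many live parasites those cells held. It cannot change this ratio.

I expect the knockdown samples to give about 40% as many motile promastigotes per viable host cell as scrambled, a reduction of roughly 60%. With uptake equal, that indicates poorer intracellular survival or multiplication after YY1 knockdown.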